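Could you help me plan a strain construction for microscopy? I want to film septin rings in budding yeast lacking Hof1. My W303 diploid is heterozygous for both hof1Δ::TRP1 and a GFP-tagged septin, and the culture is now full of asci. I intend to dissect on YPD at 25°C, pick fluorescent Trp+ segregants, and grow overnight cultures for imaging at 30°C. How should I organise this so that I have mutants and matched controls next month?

Change the dissection plates first. W303 hof1Δ spores die on YPD even at 25°C, but most form colonies on synthetic glucose medium at that temperature. Your present plan would probably give you only the controls.

1. Make plates with 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose and 20 g agar per litre, plus complete supplements covering adenine, tryptophan, leucine, histidine and uracil. Leave the tryptophan in, since your control spores need it.
2. Digest the asci normally and separate the spores directly on this agar. If the tag is unlinked, about a quarter will carry both tag and deletion.
3. Hold the plates at 25°C or just below for about four to seven days, waiting longer if tiny colonies are still growing. The mutant spores fail at 30°C even on this medium.
4. Score Trp+ on synthetic dropout plates at 25°C, and check fluorescence. Divide Trp+ colonies by Trp− colonies, expecting a value near one. If it is much lower, spread tetrads from one sporulation across both media at 25°C and a cooler temperature, and adopt the condition with the best ratio.
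5. Promptly freeze several independent, typically small mutants along with tagged wild-type sisters. Pass over unusually vigorous mutants, which may have adapted or gained suppressors.
6. Use synthetic medium at 25°C for every patch, stock culture and overnight starter. Established mutants barely grow in YPD, and an hour or two in it at 30°C can leave cells chained or lysed before you begin filming.
7. For imaging, shift portions of each culture to 30°C in synthetic and in rich medium, treating the controls identically. Septin splitting can look normal in synthetic medium, so you need both before concluding that it is unaffected.

Why the medium matters is unknown, and the evidence covers only this gene in W303. Recheck recovery if you change backgrounds.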